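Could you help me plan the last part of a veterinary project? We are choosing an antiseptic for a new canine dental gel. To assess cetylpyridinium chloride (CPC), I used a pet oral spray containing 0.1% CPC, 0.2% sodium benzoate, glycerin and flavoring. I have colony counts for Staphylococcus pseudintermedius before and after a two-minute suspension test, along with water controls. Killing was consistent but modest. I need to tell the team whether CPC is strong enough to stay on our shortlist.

Keep CPC on the shortlist until you have tested it outside that spray. Your spray has roughly 14 mM benzoate against 3 mM CPC, and benzoate can substantially weaken this antiseptic. The evidence I am relying on is sparse and concerns a virus, so the effect on your bacterium needs measuring.

The priority is a side-by-side test of 0.1% CPC, the same solution with 0.2% sodium benzoate, and the spray. Include the spray base without CPC if you can get it. Use the same pH, inoculum, soil and two-minute exposure throughout.

Quench with a validated neutralizer, confirming that it permits full bacterial recovery. Express each result as log10(control count / treated count), with controls taken through every step. If neither CPC solution leaves colonies, dilute both equally and repeat.

Base your decision on CPC alone. If adding benzoate reduces killing by more than the variation between runs, try a different preservative in your gel and test the finished gel too. If the spray is weaker still, check its CPC content and add back its remaining ingredients.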